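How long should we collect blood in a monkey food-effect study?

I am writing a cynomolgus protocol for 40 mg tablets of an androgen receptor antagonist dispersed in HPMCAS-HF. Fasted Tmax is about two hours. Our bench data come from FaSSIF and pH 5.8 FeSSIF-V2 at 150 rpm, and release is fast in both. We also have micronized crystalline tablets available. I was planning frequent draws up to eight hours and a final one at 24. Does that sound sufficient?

Your schedule could miss the fed peak entirely, and the dissolution data cannot yet tell you whether that is likely. HPMCAS-HF can release drug nicely at pH 5.8 and hardly at all at 5.0–5.5. Both conditions fall within the range reported for a fed monkey's intestine. While the matrix sits wet and undissolved, drug may crystallize in it and lose its solubility advantage.

The most useful thing you can do is fill in the missing pH values. Prepare otherwise identical batches of FeSSIF-V2 at 5.0, 5.5, 5.8 and 6.0, and keep FaSSIF for comparison. Determine crystalline solubility in each. Test the dispersion and micronized tablets in three vessels apiece per medium, with enough drug to reach at least double that solubility. Run for five hours, and slow the paddles to 75 rpm, since your present speed may break up a gelling tablet.

Separately, give some tablets a gastric stage before transfer, because even an hour there can produce crystals. Collect undissolved material from all runs and examine it by polarized light microscopy or powder diffraction.

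Next, plot S, the dissolved concentration divided by crystalline solubility. Values above 1 across the range are reassuring. If S never gets much past 1 in the two most acidic media, while the micronized tablets are indifferent to pH, warn your team of reduced AUC and Cmax and a late, erratic peak. Crystalline residue adds weight. Do not discard those curves as artifacts or assume the lower gut will make up the loss.

Finally, dose both products in a fed/fasted crossover, adding draws at, for example, 12, 16, 20, 32 and 48 hours. Food can delay either product, but a much longer lag for the dispersion suggests a formulation effect. This check matters because the mechanism is inferred from little animal evidence and may not hold for a slowly crystallizing drug.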